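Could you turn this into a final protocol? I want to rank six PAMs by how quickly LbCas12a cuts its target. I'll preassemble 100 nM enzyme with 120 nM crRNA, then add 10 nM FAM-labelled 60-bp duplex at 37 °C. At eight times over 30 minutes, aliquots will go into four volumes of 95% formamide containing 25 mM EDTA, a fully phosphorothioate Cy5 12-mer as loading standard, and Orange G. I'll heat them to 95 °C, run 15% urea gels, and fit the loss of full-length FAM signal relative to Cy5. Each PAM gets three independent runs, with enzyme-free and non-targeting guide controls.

A real difference between PAMs will only appear if you sample while the substrates are still being cut. With tenfold excess enzyme at 37 °C, good PAMs may be largely finished within a minute, so evenly spaced samples would risk an artificial tie. I can't predict the exact rates, but spreading your eight times roughly logarithmically covers both extremes. The best PAMs could also tie because binding is saturated, which would still be a valid result at 100 nM enzyme.

Activated Cas12a degrades single-stranded DNA, but your Cy5 standard only meets it in formamide and EDTA, and has a resistant backbone besides. Further trimming of cleavage products won't affect a fit based on full-length loss. Orange G should run ahead of the 12-mer without obscuring either channel. Because the gel is denaturing, your rates will describe cutting of the labelled strand, which should be the same in all six duplexes.

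Run it as designed. Assemble LbCas12a and crRNA for 15 minutes in your magnesium-containing cleavage buffer, bring to 37 °C, and start with prewarmed duplex, giving 100 nM enzyme, 120 nM crRNA and 10 nM DNA in 50 µL. At 10, 20, 40 and 90 seconds and 3, 6, 15 and 30 minutes, transfer 5 µL into 20 µL of your quench. Process the enzyme-free and non-targeting controls alongside, using the enzyme-free sample to define uncut signal. Heat at 95 °C for five minutes, load a prerun 15% urea gel, and stop before Orange G leaves it. Image both channels below saturation and fit normalised FAM/Cy5 to a single exponential with a plateau, separately for each of the three runs. Rank the PAMs by mean observed rate constant with confidence intervals, giving a bound for any that are nearly finished at ten seconds or barely cut at 30 minutes.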